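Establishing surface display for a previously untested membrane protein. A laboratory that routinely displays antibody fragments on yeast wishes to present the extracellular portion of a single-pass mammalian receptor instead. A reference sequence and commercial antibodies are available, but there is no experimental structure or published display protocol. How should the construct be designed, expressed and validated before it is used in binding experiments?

Start with the Aga2p system that the laboratory already uses, and test a small panel of constructs in parallel, because domain boundaries often decide success. Use topology predictions, ortholog alignments and an AlphaFold model to define the ectodomain, excluding the native signal peptide (the vector supplies one), transmembrane helix and cytoplasmic tail. The annotated ectodomain can still end in a short hydrophobic stretch outside the fold, which can sharply lower display and conformational antibody binding, probably through aggregation inside the cell. The effect needs testing for each target, so make the complete ectodomain, a version without the flexible stalk or any such stretch, and one or two intact domains of interest, leaving a few residues beyond each domain. Exon junctions are useful candidate cut points. Preserve disulfide pairs and required epitopes, and inspect for unpaired cysteines, dibasic Kex2 sites and glycosylation sites near the expected binding surface.

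Order yeast-optimized genes with a flexible linker and flanking HA and Myc tags. Where possible, test both fusion orientations. Placing Aga2p at the C terminus mimics the anchoring of a type I receptor, while the reverse suits type II.

Transform sequence-verified plasmids into EBY100, grow in SD-CAA at 30°C, and induce in SG-CAA at an OD600 of 0.5 to 1. Compare 20°C and 30°C at 24 and 48 hours, with a familiar antibody fragment as the control. Stain about a million cells per sample for both tags. A negative subpopulation is normal. Loss of only the distal tag suggests cleavage, while loss of both suggests poor secretion, so compare the trimmed versions before blaming the fold itself.

Tags do not establish folding. For that, use the natural ligand or, ideally, two conformation-sensitive antibodies validated for flow cytometry, since Western blot antibodies may recognize misfolded protein. Binding should track display and be absent from irrelevant-protein and secondary-only controls. Loss of antibody binding after heating and reduction supports a conformational epitope, provided the tag signal survives, so remember that reduction also releases Aga2p and try heat alone first. Titrate the ligand, confirm competition by unlabeled ligand or a blocking antibody, and use multimers for weak interactions.

Proceed with the smallest construct that displays well and retains the required binding. If none does, or the receptor needs mammalian glycans or a partner chain, use HEK293 surface expression instead.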